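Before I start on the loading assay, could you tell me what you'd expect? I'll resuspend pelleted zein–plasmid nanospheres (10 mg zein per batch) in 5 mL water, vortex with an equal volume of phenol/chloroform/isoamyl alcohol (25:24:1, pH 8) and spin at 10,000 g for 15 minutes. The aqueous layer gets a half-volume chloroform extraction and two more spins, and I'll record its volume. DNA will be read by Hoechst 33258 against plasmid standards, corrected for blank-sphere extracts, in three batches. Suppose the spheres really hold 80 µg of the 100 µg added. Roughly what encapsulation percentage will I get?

Let's start with the 80 µg inside the spheres and ask whether it can get out. Zein is insoluble in water, so we might worry that it will hold the plasmid and drag it into the interface. But phenol is a good solvent for this hydrophobic protein, and we have only 10 mg against 5 mL of organic mixture, with small particles offering plenty of surface. Zein also has very few basic residues, so at pH 8 it has little electrostatic grip on DNA. The spheres should dissolve, and at that pH the plasmid partitions into the water. To halve our result we would need 40 µg trapped, which seems unlikely if the pellet is properly dispersed and no heavy interface remains.

Next we have the transfers. Each time we lift off the aqueous layer, we leave a little behind. Recording the volume gives us the DNA in what we collected, but does not restore what we left. With 5 mL to work with, a few hundred microlitres in total costs us roughly 5 to 10%.

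Then we read about 16 µg/mL, which is ample for Hoechst and lets us dilute well into assay buffer. Residual phenol or protein could disturb the fluorescence, but the chloroform wash and dilution should make that minor. The blank spheres cover background, and plasmid standards match the base composition. Adding a known amount of plasmid to blank spheres before extraction would show the combined effect of transfer loss and quenching.

So we should expect roughly 70 to 80% encapsulation, most likely around 75%, against the true 80%. The assay should work as planned, with a small downward bias from handling.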